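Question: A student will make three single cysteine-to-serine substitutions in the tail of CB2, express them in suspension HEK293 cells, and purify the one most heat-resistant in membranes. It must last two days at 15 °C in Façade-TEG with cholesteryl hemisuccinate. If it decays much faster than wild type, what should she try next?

Model answer: Her screen uses a stand-in for the final conditions. A stand-in can mislead when it supplies support that will later be withdrawn, or imposes penalties that will later vanish.

Membranes do both for CB2. They hide the cost of losing the palmitoylated cysteine, whose lipid may tether the tail to the micelle, and they penalise a nearby substitution that barely matters in detergent. She may thus have discarded her best construct.

Because the ranking can invert on purification, she should reopen the choice. All functional mutants and wild type should be purified into the final detergent, with matched additives, and compared for activity retained at roughly 40–42 °C. She should identify the acylated residue by tandem mass spectrometry, skipping reduction and alkylation to protect the thioester, and preserve it. The new choice should then be tested for two days at 15 °C.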